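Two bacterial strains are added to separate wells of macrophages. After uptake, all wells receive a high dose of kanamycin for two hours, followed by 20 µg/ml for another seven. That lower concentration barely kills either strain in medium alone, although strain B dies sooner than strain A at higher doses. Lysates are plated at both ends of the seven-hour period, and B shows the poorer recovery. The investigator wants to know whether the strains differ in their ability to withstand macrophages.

**1. Both strains received identical treatment with a nearly harmless dose. Is the comparison fair?**

It may not be. Pinocytosis carries aminoglycosides into macrophages, and a concentration that does little in medium can still depress intracellular numbers over several hours. Equal exposure costs the sensitive strain more, so the bias does not cancel. It can account for an entire apparent difference.

**2. Which design answers the investigator's question?**

Use a brief kill and then leave antibiotics out. Find the lowest dose that eliminates both strains in culture medium within one to two hours. Apply it after uptake, rinse three times, and harvest the starting wells. Keep the rest in antibiotic-free medium, then calculate survival as final colony-forming units (CFU) / starting CFU. Plate supernatants at the beginning, middle, and end to confirm that extracellular CFU remain a small fraction of lysate CFU per well.

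**3. Could the existing counts be adjusted instead?**

No correction factor or safe maintenance dose has been established. Run wells with and without continued kanamycin. A disadvantage for B that occurs only with the drug points to antibiotic sensitivity.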